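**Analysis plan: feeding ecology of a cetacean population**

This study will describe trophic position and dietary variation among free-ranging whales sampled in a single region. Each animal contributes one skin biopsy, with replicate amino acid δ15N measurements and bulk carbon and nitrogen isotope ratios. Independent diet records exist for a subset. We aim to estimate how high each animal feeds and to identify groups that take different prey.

**Screening.** We will exclude small chromatographic peaks, placing the threshold where replicate agreement starts to deteriorate.

**Estimator.** Trophic position will be calculated from proline and phenylalanine as TP = 1 + (Pro − Phe − 3.1)/4.5. The customary glutamic acid equation overstates enrichment per step in whales and can underestimate position by up to about two levels. Pooling amino acids or using two enrichment factors does not fully correct this.

**Validation.** All use of TP will depend on this stage. Proline yields credible values for Norwegian killer whale skin, but evidence comes from few wild populations, laboratories' results are mixed, and species may be ranked incorrectly. We will first compare estimates for documented animals with one plus their diet-weighted mean prey TP. If they disagree substantially, we will not rely on them. Comparisons will remain within this population and tissue.

**Uncertainty.** Each estimate will carry SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, with s denoting analytical standard deviation. This amounts to roughly 1.5 levels at TP 4, much of it shared among animals. We will apply 4.5‰ to all individuals, then substitute 5.5‰ to assess sensitivity, noting that the latter was fitted retrospectively to fish-eaters.

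**Baseline.** Summed phenylalanine and lysine will be regressed against bulk δ13C and δ15N. Strong relationships will be read as suggesting baseline variation, and weak ones in co-occurring whales as favoring trophic enrichment.

**Diet groups.** Because TP, Glu − Phe and threonine cannot be trusted to reveal modest differences in skin, we will cluster untransformed values for alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine. We will use Euclidean distance with complete linkage, name clusters from documented animals, and report how often those animals are misplaced. Conclusions will cover only the months preceding biopsy.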